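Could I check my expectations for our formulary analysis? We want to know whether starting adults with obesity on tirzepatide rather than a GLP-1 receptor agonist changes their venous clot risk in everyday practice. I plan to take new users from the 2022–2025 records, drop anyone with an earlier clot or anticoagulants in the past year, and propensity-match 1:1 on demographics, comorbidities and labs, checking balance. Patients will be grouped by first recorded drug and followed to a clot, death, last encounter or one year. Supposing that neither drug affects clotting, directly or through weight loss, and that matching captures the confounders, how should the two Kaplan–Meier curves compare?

Kaplan–Meier suits cohorts with scheduled follow-up, where leaving observation says nothing about risk. Routine records only approximate this, because a clot generates an encounter while healthy months after the last visit go uncounted. That inflates risk in both arms, and perhaps more with tirzepatide, whose users will tend to start nearer the data cutoff. Shorter follow-up alone only widens the confidence band. To separate the curves appreciably, one arm would have to lose substantially more clot-free time. With both groups returning for similar prescriptions and monitoring, I would roughly expect an imbalance of a few percent, which is small beside the uncertainty for so rare an outcome.

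Stopping and switching will be common, and would dilute a real drug effect. Under your supposition, however, neither changes anyone's clot risk, so keeping patients in their original groups cannot create a difference.

The curves should therefore essentially overlap, with a hazard ratio near 1, low one-year incidence in both arms, and chance separation mainly in the tails. Include the quarter of initiation and prior visit frequency in the matching, and compare censoring between arms to confirm that observation is similar.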